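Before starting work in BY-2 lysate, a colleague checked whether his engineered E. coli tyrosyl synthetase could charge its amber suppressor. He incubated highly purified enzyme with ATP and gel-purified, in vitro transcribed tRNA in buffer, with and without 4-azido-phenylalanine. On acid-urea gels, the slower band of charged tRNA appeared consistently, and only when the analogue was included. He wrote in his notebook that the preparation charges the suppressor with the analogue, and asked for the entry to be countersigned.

The entry can be countersigned as written. The question for a reviewer is whether anything else in the tube could have produced an analogue-dependent signal. In tobacco BY-2 lysate, something could. This azide and this suppressor can yield reporter there without engineered enzyme, probably through the plant's own synthetases, so dependence on the amino acid would not prove that his preparation was active.

His reactions, though, were assembled in buffer from purified components. No lysate was present to supply a second charging route, and a transcript made in vitro starts out uncharged. Comparing lanes with and without the analogue is the right test, and his reading of it is sound. If he wants a number, he can subtract the gel background and divide the charged band's intensity by the sum of the charged and uncharged bands, as usual.

Whether the enzyme raises reporter yield in BY-2 is a later question, which he will answer by looking for an increase over a lysate reaction missing only the synthetase. The present claim needs no additional experiment.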